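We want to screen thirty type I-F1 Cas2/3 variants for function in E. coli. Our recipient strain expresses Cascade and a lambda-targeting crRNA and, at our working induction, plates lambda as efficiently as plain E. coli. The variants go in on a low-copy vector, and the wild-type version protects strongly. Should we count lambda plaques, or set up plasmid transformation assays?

Your screen alters one protein and reads only the end result of defence, which misleads whenever another component can deliver that result unaided. This happens with M13: type I-F1 Cascade can suppress its plaques alone, so dead Cas2/3 mutants look active, and degradation must be tested by plasmid transformation against a Cascade-only baseline.

For that to affect you, protection would have to survive without Cas2/3. Your recipient is exactly that test, with the same phage, spacer and induction, and it is fully sensitive. Protection therefore does report Cas2/3 function.

Count plaques. Plate lambda dilutions on each variant at your working induction, and compare plating efficiencies with wild type and the recipient.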